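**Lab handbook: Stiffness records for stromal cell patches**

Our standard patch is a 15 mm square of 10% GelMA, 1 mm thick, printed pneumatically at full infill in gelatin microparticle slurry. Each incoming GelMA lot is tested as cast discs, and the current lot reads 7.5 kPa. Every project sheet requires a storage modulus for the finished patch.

Cast readings can exceed those of bath-printed GelMA more than tenfold, probably because incorporated slurry melts away and leaves pores even at full infill.

1. Pencil in the cast value divided by 15–20, currently about 0.4–0.5 kPa. Ordinary dilution and porosity allowances are far too small. Mark the entry as order-of-magnitude, since the factor is thinly supported and patches may be softer.
2. Replace it by testing released patches beside same-ink castings. Use 8 mm punches, 37 °C, 1% strain and 0.1 rad/s for both, with sandpaper-faced plates to prevent slip.
3. Cover three print batches and log pressure, because printing adds variability.
4. Record wet mass over freeze-dried mass after a day in medium at 37 °C, as buffered saline can inflate swelling. Doubling relative to castings supports severe softening but does not give a modulus.
5. Retest during culture and after changing lot, supplier or slurry, since each can shift stiffness.
6. Label values as bulk G′, because cells may sense something different locally.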